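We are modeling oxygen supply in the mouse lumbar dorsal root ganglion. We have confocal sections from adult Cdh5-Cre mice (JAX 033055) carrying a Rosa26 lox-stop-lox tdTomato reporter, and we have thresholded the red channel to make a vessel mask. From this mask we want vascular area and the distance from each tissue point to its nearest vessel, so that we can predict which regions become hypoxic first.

Start with what makes a cell red. Excision of the stop cassette is permanent, so fluorescence records Cre activity anywhere in that cell's ancestry. This strain recombines endothelium, blood lineages and nearly all lumbar dorsal root and nodose ganglion neurons, the neurons probably through brief embryonic promoter activity. Sympathetic stellate neurons are spared.

It follows that red area = endothelial area + labeled blood-lineage area + labeled neuronal area. Neurons fill much of the ganglion, so the last term can dominate. The model would then treat oxygen consumers as sources, shorten diffusion distances and underestimate hypoxia.

The mask must therefore come from an independent signal:

1. Stain ganglia from several untreated adults for NeuN and CD31, setting background with reporter-negative littermates.
2. Confirm that vessels are red, then divide red NeuN-positive cells by all NeuN-positive cells.
3. Build the mask from CD31-positive tubes and recompute area and distances.

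The evidence covers one strain and one Rosa26 allele, so step 2 tests your own cross. Tie2-Cre (JAX 008863) offers a comparison that spares dorsal root ganglion neurons, although it also labels blood lineages.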